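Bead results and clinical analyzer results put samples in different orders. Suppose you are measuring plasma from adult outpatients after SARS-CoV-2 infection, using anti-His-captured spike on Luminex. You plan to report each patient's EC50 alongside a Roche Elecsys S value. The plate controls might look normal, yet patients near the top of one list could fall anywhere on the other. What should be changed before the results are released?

Change the bead readout first. Weak or absent agreement between EC50 and Elecsys S is expected in this assay and does not by itself indicate a failed run. Plateaus can differ by orders of magnitude, and the likely trouble is that EC50 discards those heights. Unreliable fits to weak curves could also be responsible, but the remedy is the same.

For existing titrations, subtract the antigen-free bead signal from each reading and calculate the area under the curve over an identical log-dilution range for all patients. Do not normalize curves to their own maxima. This area agrees well with Elecsys S, as does signal at a single dilution.

For new plates, include antigen-free beads in every well and titrate a positive pool to track drift. Test patients at a workable dilution of 1/100 and report log(spike-bead signal / empty-bead signal). More concentrated plasma adds noise and can suppress signal through antibody excess. When curves are required, use eight fourfold dilutions from 1/25.

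Replace the EC50 column with curve area and release it as a ranking, without inferring fold differences in antibody.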